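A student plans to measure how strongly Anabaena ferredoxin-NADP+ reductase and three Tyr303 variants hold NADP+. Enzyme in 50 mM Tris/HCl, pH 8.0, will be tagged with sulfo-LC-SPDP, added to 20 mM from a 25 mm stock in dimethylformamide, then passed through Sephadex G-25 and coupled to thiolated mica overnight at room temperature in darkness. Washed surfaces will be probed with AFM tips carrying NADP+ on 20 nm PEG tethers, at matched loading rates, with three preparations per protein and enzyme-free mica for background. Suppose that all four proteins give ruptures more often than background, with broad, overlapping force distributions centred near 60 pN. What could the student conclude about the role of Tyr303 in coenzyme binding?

My first thought is that attaching crosslinker to random amines could damage the enzyme. Modest labelling of surface lysines usually leaves a protein folded, and a few blocked sites would mainly lower the event frequency. To explain the whole result, damage would have to affect nearly every molecule.

But when I work out the dilution, I find a step that could do that. Reading the stock as 25 mM, reaching 20 mM takes four volumes of stock per volume of enzyme, making the mixture 80% dimethylformamide. I would expect that to unfold or precipitate this soluble flavoprotein and release its noncovalently bound FAD. Sephadex G-25 would then remove the free flavin along with the solvent, making recovery unlikely. Tris also competes for the NHS ester, but that is minor by comparison.

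Would the background reveal the damage? Denatured protein can stick to a tip or tether, so it could easily give more ruptures than enzyme-free mica. Four denatured proteins differing at one residue should also give similar, broad distributions in every preparation.

I think the student could conclude nothing about Tyr303, because the 60 pN ruptures most likely reflect nonspecific adhesion to denatured protein. I would repeat the labelling with the water-soluble sulfo-LC-SPDP freshly dissolved in phosphate or HEPES buffer, at a modest molar excess. Before comparing variants, I would confirm the flavin spectrum and activity against each untagged protein, and check that free NADP+ suppresses the ruptures.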